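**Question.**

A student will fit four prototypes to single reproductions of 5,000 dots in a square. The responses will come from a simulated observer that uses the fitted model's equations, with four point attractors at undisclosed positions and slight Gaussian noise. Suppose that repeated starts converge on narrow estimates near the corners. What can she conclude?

**Model answer.** The model's structure is set beforehand, which can force omitted features into the free parameters. Thus a pollutant-uptake curve forced through zero absorbs an early burst by inflating its rate. With human dot memory, four prototypes can similarly merge and miss graded regions near edges and vertices, which is why people's attractors are mapped by serial reproduction.

That distortion requires a mismatch between the model and whatever produced the data. Here the observer has exactly four point attractors and obeys the same equations, so nothing is omitted.

She can conclude that this observer's attractors lie near the corners. The ordinary prototype fit is appropriate, and she should report its four positions with their confidence intervals.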